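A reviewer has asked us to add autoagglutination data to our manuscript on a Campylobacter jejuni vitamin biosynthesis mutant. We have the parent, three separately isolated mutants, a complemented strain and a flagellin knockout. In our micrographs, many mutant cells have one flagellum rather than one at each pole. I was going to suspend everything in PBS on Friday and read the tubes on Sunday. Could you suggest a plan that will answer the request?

Add a set of tubes in Mueller-Hinton broth with 0.002% Tween-20, and come in on Saturday. Your mutant retains some flagella, so it could match the parent in PBS or detergent-free broth despite a real defect. Even with Tween-20, the difference may be gone by Sunday.

On Friday, adjust overnight plate growth of every strain to an OD600 of 1.0 in each of those three media. Use 5 mL per glass tube, in triplicate, and remove the uppermost 1 mL to record time zero against a matching blank. Let the racks rest in room air at ambient temperature.

At 24 hours, read the uppermost 1 mL for your main result, and do so again at 48 hours. Express each decrease as a percentage of the time-zero OD. Look for mutant values between the parent and the knockout, with recovery in the complemented strain.

The Tween recipe rests on limited evidence and may not suit your gene. Treat this run as a pilot, confirm it with new cultures under fixed conditions, and show the reviewer all the media.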